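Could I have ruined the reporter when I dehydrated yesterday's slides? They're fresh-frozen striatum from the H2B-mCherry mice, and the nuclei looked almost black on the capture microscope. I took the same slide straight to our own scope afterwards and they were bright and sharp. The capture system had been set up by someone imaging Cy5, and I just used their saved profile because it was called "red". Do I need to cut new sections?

No, the reporter is fine, and you don't need new sections on that account. The same slide was bright and sharp on your own scope after dehydration, so the mCherry survived. The "red" profile is almost certainly set for Cy5, which excites at around 630 to 650 nm and collects far-red light. mCherry excites best at about 587 nm and emits at about 610 nm, so it would look nearly black.

For your next session:

1. Select the mCherry or Texas Red filter set, with excitation around 560 to 580 nm and emission around 600 to 650 nm. A TRITC or Cy3 set usually works too. Check that the light source and the physical cube both change.

2. Put on yesterday's slide as your positive control. Find the tissue in brightfield, then start at about 200 to 500 ms with moderate gain and adjust, resetting any display contrast left from the old profile.

3. If it's still dim, check the shutter, neutral density filters and camera light path. Dry sections without coverslips often look rougher on capture systems, so use an objective suited to them. If only a Cy5 cube is fitted, ask the facility for a suitable one.

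4. Save the settings as a new profile called "mCherry".

If you're collecting for RNA, the only reason to recut would be how the slides have been kept since. Any that stayed dry with desiccant or sealed at -80°C are probably usable, and you can check RNA quality on a scraped spare section. Let frozen slides reach room temperature before opening the container so that moisture doesn't condense on them. Replace any that got damp or sat out in room air overnight, and keep the one you've already imaged for setting up.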